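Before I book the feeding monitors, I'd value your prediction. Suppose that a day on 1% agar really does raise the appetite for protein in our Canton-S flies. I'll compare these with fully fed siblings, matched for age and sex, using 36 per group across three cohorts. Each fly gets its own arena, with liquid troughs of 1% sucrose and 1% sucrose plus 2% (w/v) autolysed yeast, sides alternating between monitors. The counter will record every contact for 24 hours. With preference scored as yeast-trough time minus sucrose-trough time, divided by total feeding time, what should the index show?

I'll follow the appetite from the agar vial to the index. A deprived fly carries its deficit into the arena, where only the yeast trough can repay it. Autolysed yeast supplies soluble peptides and amino acids, so little is lost if debris settles. Feeding then becomes contact time. Some contacts are only tasting or footsteps, but these should be brief beside meals, and dividing by total time removes differences in overall feeding.

Could I be seeing hunger for calories? The yeast trough has roughly two to three times the energy, which could matter. However, that pushes in the same direction as the protein appetite we are supposing, so my prediction holds. I'd need a calorie-matched sucrose comparison only to establish that protein is the cause.

Where else could the difference go? Over 24 hours, the deprived flies replenish themselves, so later meals should look more like their siblings' meals. Still, the early yeast feeding stays in the cumulative total, and controls can reach yeast throughout, so they should not develop a comparable deficit. Erasing the gap would take a later reversal of preference or enough routine feeding to swamp the rebound. I'd expect only dilution.

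I therefore predict a positive index in the deprived flies, higher than in their fed siblings, which may sit near zero or to either side of it. I'd book the monitors and also plot the index over time, since the separation should be greatest in the first few hours.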